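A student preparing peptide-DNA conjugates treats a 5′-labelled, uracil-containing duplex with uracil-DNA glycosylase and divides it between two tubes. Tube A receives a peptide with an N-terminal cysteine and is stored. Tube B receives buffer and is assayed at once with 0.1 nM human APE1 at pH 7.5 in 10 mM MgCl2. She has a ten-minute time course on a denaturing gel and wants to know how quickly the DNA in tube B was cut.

**Question 1. When does this buffer give a misleading picture of what APE1 can cut?**

It misleads when the abasic site has become a peptide-thiazolidine. That adduct largely survives even micromolar enzyme in standard buffer, yet is slowly incised by about 20 nM at pH 6.8 with 0.1 mM MgCl2. Testing it calls for both buffers, longer incubations and a 3′ label to show that the peptide remains on the product.

**Question 2. Does her measurement need those additions?**

No, because tube B never received peptide. The glycosylase left an ordinary abasic site, which APE1 cuts within minutes under the conditions she chose. Her buffer, enzyme concentration and 5′ label are all suitable.

**Question 3. How should she obtain the rate?**

She should express the product band as a fraction of each lane's signal and subtract the zero-time value, since abasic DNA can break during handling. Multiplying by the starting DNA concentration gives the product concentration. The early slope of that concentration against time is the initial incision rate, which she can report with her assay conditions.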